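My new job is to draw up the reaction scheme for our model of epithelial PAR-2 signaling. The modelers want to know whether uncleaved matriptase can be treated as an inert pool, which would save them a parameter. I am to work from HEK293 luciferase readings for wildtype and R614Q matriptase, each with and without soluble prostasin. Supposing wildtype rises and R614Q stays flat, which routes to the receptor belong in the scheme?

R614Q can signal in HEK293 cells even though soluble prostasin draws no response from it. Its activity appears when active, membrane-anchored prostasin is expressed alongside it with HAI-1. If I declared the zymogen inert from these readings, I would build a false requirement for cleavage into every later prediction. The wildtype rise cannot protect me, because it only validates the stimulus for a cleavable enzyme.

I therefore need one more plate. I'll request R614Q with soluble prostasin next to R614Q with cotransfected full-length, active prostasin, keeping HAI-1 equal and giving each its own no-matriptase background. Signal confined to the cotransfected wells would confirm that our input data omit real activity.

I also shouldn't give the two forms equal rate constants just because mutant and wildtype look alike under coexpression. Induction is weak, and HAI-1 inhibits cleaved matriptase while apparently sparing the zymogen, so a difference could be hidden.

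I'll tell the modelers to retain a prostasin-dependent route for uncleaved matriptase, with a parameter of its own.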